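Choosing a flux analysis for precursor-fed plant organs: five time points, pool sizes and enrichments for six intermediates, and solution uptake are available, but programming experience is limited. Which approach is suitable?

I'd use isotopically nonstationary metabolic flux analysis on a small network, fitted in INCA. It has a graphical interface, uses both enrichment time courses and pool sizes, and gives confidence intervals without programming. It is free for academic use but needs MATLAB.

The condition is that pools and fluxes stay roughly constant during labeling, so first plot each total pool, labeled plus unlabeled, against time. Precursor feeding often makes pools swell. If yours change substantially, use COPASI instead, which is free and also graphical. Enter labeled and unlabeled forms as separate species sharing first-order rate constants, and fit their amounts over time.

Either way, start with the simplest network connecting your six intermediates, plus exits to end products such as protein or cell wall. Put pools in nmol per gram, and calculate uptake from feed concentration and volume lost, corrected for evaporation. Treat uptake as an upper limit on input, because some precursor stays in the xylem or travels to tissue you didn't sample. Correct for natural isotope abundance once only, and weight the fit using replicate errors.

Then inspect the residuals and confidence intervals. Five time points will usually support a few main fluxes, but seldom every branch. If a product is more enriched than its precursor, try adding an inactive precursor pool, since vacuolar storage and unfed cells commonly cause this.

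If you need only one or two rates and the pools are steady, kinetic flux profiling in Excel with Solver is enough. Fit each turnover constant using the upstream enrichment curve as input, then multiply by pool size. It also supplies good starting values for a larger model.

If you can run another feeding, use at least three replicates, sample most densely early on, and measure label accumulating in the end product, which often constrains the fit more than an extra time point.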